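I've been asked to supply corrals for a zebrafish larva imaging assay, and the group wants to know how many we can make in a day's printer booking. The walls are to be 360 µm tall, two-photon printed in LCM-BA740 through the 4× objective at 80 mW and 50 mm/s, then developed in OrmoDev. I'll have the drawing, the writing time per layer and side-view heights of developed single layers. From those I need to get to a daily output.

The natural first move is to divide wall height by single-layer height and multiply by the time per layer. That would have me promising corrals I can't deliver. At these settings a lone layer stands about five times taller than the usable spacing, and walls sliced that coarsely develop short, deformed or not at all. I can't buy the time back with extra power, because it doesn't rescue wide spacing.

So I'll budget on 30 µm steps, which keep blocks a few hundred micrometres tall intact in this system. That makes 360/30 = 12 layers. Time per corral is 12 times the layer time, plus stage moves, and daily output is the available writing time divided by that.

Speed is where I can economise. The same spacing holds from 50 to 200 mm/s, and 800 nm, 80 mW, 150 mm/s with lines 2 µm apart is a working recipe. Finer slices would only add time and risk overshooting the height. I'll time one twelve-layer corral on that recipe, measure its developed walls and quote the daily output from that run.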